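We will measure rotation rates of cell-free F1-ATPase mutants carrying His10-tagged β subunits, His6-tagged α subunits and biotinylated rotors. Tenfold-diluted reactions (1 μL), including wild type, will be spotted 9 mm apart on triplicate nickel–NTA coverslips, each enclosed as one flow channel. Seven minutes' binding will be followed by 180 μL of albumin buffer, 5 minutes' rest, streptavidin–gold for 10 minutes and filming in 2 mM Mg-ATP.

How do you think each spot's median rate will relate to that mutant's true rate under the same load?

Each F1 molecule carries three His10 and three His6 tags, so it can grip nickel–NTA at several points. A single tag may release, but simultaneous release is rare, making attachment effectively permanent over this experiment in buffer without imidazole or chelators.

The shared channel raises the possibility of enzyme settling on another mutant's spot. Bound molecules will scarcely move, so the main opportunity is unbound enzyme carried by the first wash. That material is diluted into 180 μL and passes briefly, whereas the resident enzyme had seven minutes to bind undiluted by any wash. Diffusion during the later pauses covers only a few tenths of a millimetre, roughly, against 9 mm spacing. Strays should therefore be a small minority, which barely shifts a median. Only a spot with almost no rotors of its own could be misread this way.

For mutants that rotate, each spot's median should closely match the true rate under that gold-bead load at near-saturating ATP, within molecule-to-molecule scatter. The triplicates and wild type will show the precision.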